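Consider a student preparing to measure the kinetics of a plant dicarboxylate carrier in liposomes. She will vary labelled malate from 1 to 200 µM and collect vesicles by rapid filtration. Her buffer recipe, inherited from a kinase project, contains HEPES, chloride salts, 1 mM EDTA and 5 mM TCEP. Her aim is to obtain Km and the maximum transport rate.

Before adopting a recipe, compare each ingredient's functional groups with those of the substrate. For a dicarboxylate carrier, any millimolar component with two or more acidic groups counts as an inhibitor until tested. Judging by size fails because excess bulk can project into solvent.

Here the main concern is TCEP, a flexible tricarboxylate that could push uptake down to background. Under simple competition, the fraction of activity remaining is (Km + S)/(Km(1 + I/Ki) + S), where S is substrate concentration, I is additive concentration and Ki is its inhibition constant. Low substrate points suffer most, so even a measurable curve could give an inflated Km.

The student should omit the reductant or substitute β-mercaptoethanol. If TCEP is essential, she should start at 0.5 mM or less. She should then titrate TCEP and EDTA separately at her lowest malate concentration, with additive-free and protein-free controls at equal pH, sodium and potassium. Only levels that leave the initial rate unchanged are acceptable. EDTA may well pass. Evidence on these additives is limited to one bacterial protein, so her controls must decide.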